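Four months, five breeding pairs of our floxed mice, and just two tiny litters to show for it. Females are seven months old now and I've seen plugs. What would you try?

I'd replace the females with 8 to 12 week olds now, since plugs show they're mating and fertility is falling by seven months. If you have none, use young wild-type females of the same background and intercross the hets.

- To separate the causes, also give your floxed females a proven wild-type male. Whichever cross fails points to the affected sex.
- Weigh females after plugging. Gaining 2 g or more by day ten suggests pregnancy, so missing litters then mean resorption or cannibalism.
- Provide breeder chow, nesting material and a quiet rack, and leave cages alone around birth.
- If only homozygotes breed badly, suspect a hypomorphic or null allele, since the insertion can disrupt the gene without Cre. Maintain hets, check that about 25% of their weanlings are homozygous, and compare protein with wild-type littermates.

If nothing is pregnant within six weeks, arrange IVF and sperm freezing. Keep the old breeders until the line is safe.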